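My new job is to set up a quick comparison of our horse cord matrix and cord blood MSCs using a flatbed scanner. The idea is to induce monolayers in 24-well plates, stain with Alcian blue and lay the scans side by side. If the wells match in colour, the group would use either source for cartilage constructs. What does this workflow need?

A scan gives me overall colour, and that won't settle this. These two equine sources look similarly blue as monolayers, but in 3D cord blood makes abundant cartilage matrix and cord matrix makes little. I need a microscope beside the scanner to log whether dye lies within cells or around them. Above all, I need collagen sponge cultures of each line, given 28 days with and without BMP-2 plus TGF-β1. I'll file the scans as records and recommend the lines whose sponges fill with safranin O-positive matrix and type II collagen.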